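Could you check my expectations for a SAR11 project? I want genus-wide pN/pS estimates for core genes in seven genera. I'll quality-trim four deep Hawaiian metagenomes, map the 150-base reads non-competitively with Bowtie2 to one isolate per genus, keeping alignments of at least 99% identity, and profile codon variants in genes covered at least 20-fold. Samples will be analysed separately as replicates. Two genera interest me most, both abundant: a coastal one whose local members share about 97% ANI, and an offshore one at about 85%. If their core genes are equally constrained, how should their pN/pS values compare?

Equal constraint suggests similar pN/pS only if the reads sample comparable variation in both genera. A 99% identity threshold allows just one mismatch in a 150-base read, so the first issue is what survives it.

Taking ANI as a rough guide to distance from the reference, a coastal read carries about 4.5 mismatches, and roughly 6% of such reads pass. A typical offshore read carries about 22, and essentially none pass. Core genes are more conserved than average, which softens these figures without closing the gap. Deep sequencing may rescue coastal coverage, but offshore recruitment will be confined to unusually conserved stretches and any near-identical relatives of the isolate.

The filter also changes the kind of variation retained. Older differences are predominantly synonymous because selection has had time to remove harmful replacements. Near-identical lineages carry younger variants with a larger nonsynonymous share. With little real diversity remaining, residual sequencing errors also matter more and pull the ratio towards one.

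The values therefore should not be expected to match. Many offshore genes will probably fail the 20-fold threshold despite the genus being abundant. Those that pass will probably show higher, noisier pN/pS, or undefined values where no synonymous variants remain, falsely suggesting weaker constraint. Coastal values will also be biased, and neither estimate will be genus-wide. All four samples will share this artefact. A better design maps competitively to multiple references per genus, uses identity thresholds that admit each genus's diversity, and combines variants across aligned orthologues. Constraint is then best compared between lineages of similar divergence.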